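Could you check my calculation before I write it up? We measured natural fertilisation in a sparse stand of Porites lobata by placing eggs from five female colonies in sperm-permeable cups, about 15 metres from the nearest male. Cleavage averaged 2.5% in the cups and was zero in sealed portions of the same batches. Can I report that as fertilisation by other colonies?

Yes, you can. Low rates become ambiguous in hermaphroditic corals, whose eggs enter the cup with their parent's sperm and may self even when sealed controls look blank. Those cases need offspring genotypes. Your colonies have separate sexes, so the egg donors supplied no sperm. The sealed portions also give no sign of contamination during collection or of development without sperm. Subtract each control from its cup as usual, and report the 2.5% mean as fertilisation by other colonies, with an interval that treats the five females as replicates.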